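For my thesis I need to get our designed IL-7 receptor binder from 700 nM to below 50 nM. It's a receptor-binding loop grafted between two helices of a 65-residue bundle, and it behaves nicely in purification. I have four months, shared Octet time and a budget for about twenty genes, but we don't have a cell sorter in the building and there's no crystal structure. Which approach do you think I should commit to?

I'd commit to monovalent phage display and save most of your genes for the hits. A 14-fold gain is realistic for an unoptimized graft, and panning needs neither a sorter nor a structure, whereas twenty individual designs would be a gamble.

Spend the first month confirming that the parent binds when displayed on a pIII phagemid and building two libraries from degenerate oligos, aiming for at least 100 million transformants each. In one, softly randomize the loop, keeping about half wild type at each position. In the other, keep the known hotspots and vary the junctions, loop length and neighboring helix surface, which can improve presentation and add contacts. A predicted model is good enough for choosing positions.

Meanwhile, spend three genes on single disulfides: one joining the far ends of the two helices carrying the loop, one near the junctions, and one tying the loop to the remaining helix. Even a well behaved bundle can splay, so a distant crosslink may improve affinity by repositioning the loop, though any gain is uncertain. Choose pairs with Cβ atoms 3.5 to 4.5 Å apart, sparing receptor contacts, and compare the monomers with the parent on the Octet.

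In month two, run three or four rounds in solution against biotinylated receptor, stepping from about 500 nM to 100, 20 and 5 nM and capturing on streptavidin beads. Deplete against bare beads and any fusion tag, and add a 15 to 30 minute chase with excess unlabeled receptor in the late rounds. Monomeric receptor is best, because Fc dimers can let weak binders survive through avidity.

In month three, screen 96 clones by competition phage ELISA, sequence them, and express the best ten or so. Rank them on the Octet with the receptor immobilized and your binder in solution. That leaves a month and about seven genes for combining mutations and any helpful disulfide, running full kinetics, and checking gel filtration and competition with the parent. Order the receptor and oligos now, since they are the likeliest delay.

If your lab already runs yeast display and nobody nearby does phage, use yeast with magnetic selection, ideally finishing with a sort or two at an outside core. If you have no working library by week six, switch to site-directed variants at the junctions and loop, rank them on the Octet, and combine the winners, though that is less likely to get you below 50 nM.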